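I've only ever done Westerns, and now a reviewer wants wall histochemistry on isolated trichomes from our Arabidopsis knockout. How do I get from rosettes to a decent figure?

I'd knock the trichomes off with beads and stain knockout and wild type side by side, following Marks and colleagues (2008, Plant Journal). Practise on spare wild type first.

Put about 1.5 g of leaves from four-week-old rosettes in a 50 ml tube with 15 ml PBS containing 50 mM EGTA, pH 7.5, and 50 mg of fine glass beads. Vortex four times for 30 seconds, resting on ice between, at the same speed for both genotypes. Pour through coarse mesh, catch the trichomes on a 100 µm strainer and rinse well.

Stain separate aliquots for about ten minutes in 0.05% toluidine blue for general wall character, 0.02% ruthenium red for pectin, or 0.01% Calcofluor for cellulose and related glucans. Rinse and mount in water. Calcofluor needs a DAPI filter set. Add aniline blue if the reviewer wants callose, or use antibodies for specific pectin epitopes.

If you stir gently instead of vortexing, allow about an hour in toluidine blue, which enters slowly, probably because the cells are less damaged. If cells stay pale, stain longer first, then try pretreating both genotypes with 70% ethanol for 30 minutes. EGTA can extract pectin, so confirm pectin differences on trichomes shaved off with a razor.

As with blots, keep exposures identical and unsaturated. Show representative images with scale bars, an unstained fluorescence control, and measurements of around 30 trichomes from each of three independent preps, counting preps as your replicates.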